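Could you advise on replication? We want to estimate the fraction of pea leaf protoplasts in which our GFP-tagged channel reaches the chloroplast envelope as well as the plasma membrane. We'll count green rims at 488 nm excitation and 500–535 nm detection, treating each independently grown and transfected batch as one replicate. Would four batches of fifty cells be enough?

Pseudoreplication is the usual objection, but you are already counting batches. Before choosing numbers, consider that your specimen is coloured and may contribute to the reading, an error that repeats in every replicate. Bacteria that lighten wood hydrolysate, for instance, seem to grow too little because fading colour offsets their turbidity.

Your chloroplasts add light instead, so you could get a precise but inflated fraction. Their autofluorescence can form green rims at those settings, and neither the shape nor chlorophyll's red peak excludes it.

Run a pilot first, including GFP-free cells imaged identically. Compare rim lifetimes with the labelled plasma membrane, typically 2–3 ns, and the usually shorter-lived chloroplast interior, or use spectral unmixing. Count only rims shown to be GFP, and choose your batch number from the variation in those counts.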